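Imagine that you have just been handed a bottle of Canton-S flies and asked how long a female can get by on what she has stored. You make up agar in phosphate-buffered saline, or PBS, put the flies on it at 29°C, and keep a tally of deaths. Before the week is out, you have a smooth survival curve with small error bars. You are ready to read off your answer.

That curve arises from everything the flies experienced in the vial. You removed calories, but you also removed trace metals and gave them mostly sodium chloride. Under those conditions they can die days earlier than their reserves dictate. Your error bars cannot warn you, because every vial had the same medium.

So keep the mineral part of their food. We borrow it from the chemically defined holidic diet, and you should look up that formula to confirm my numbers.

Start by autoclaving 20 g of agar in about 850 mL of purified water. Once it reaches 60°C, pour in 100 mL of sterile buffer made with 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. Next come six separate stocks, giving 250 mg apiece of CaCl₂·6H₂O and MgSO₄, 25 mg apiece of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg of CuSO₄·5H₂O and 1 mg of MnCl₂·4H₂O. Bring it to a litre and fill your vials. No sugars, amino acids, lipids, vitamins or nucleic acid precursors go in.

Put 15 mated females in each, hold humidity at 65%, change vials every other day and count twice daily. The hardiest may last around ten days.

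Keep spare vials for dissections through at least day seven. For three days or so, lipid falls in the fat body and builds up in cells called oenocytes. Later the oenocytes lose it, and beyond about day five little droplets emerge in the fat body beside them. A short assay never gets that far.

Is the benefit due to minerals, pH or less salt? We don't know, and the evidence is slim. Test your own flies side by side on this medium, PBS, water agar and a pH-matched version without acetic acid, which carries a few calories. Measure triglyceride and glycogen near death before saying the stores are empty. Then give your answer for that medium, strain, sex and temperature.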